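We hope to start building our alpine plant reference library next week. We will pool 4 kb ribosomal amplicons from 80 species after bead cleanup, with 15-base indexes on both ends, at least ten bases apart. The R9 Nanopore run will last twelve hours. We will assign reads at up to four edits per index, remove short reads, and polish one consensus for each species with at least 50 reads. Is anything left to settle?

Your plan gives labels considerable latitude, then trusts everything filed under one label to have a common origin. Wherever labels are noisy, that latitude increases misfiling. Merging the records afterwards may not repair it, because a misfiled record carries a coherent signal of its own.

For you, that could mean gentian reads contributing to a saxifrage reference. Ten bases of separation sounds ample, but indels can shorten the distance, and the search may match sequence beside the tag. Expect something like 2% mean consensus error at four edits, compared with 0.2% at two, probably owing to mixed taxa. Those figures rest on limited evidence, but any such errors would pass to everyone using your library.

Please change the tolerance, because dual indexing and polishing do not make four edits safe. Require both indexes at two edits, with primer tolerance set separately. You may keep only about a third as many reads, so extend the run until 100 or more per species survive filtering. For species under 30, try three edits, and resequence those still short. Check the bins for mixed taxa before polishing. Also subsample a few well-covered species that have independent references, and add sequencing if accuracy is still improving at your intended depth.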